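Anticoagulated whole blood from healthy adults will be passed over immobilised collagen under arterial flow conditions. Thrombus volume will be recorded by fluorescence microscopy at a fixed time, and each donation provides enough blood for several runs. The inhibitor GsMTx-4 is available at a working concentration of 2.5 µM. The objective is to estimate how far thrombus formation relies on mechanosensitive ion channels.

The customary analysis credits the whole difference between vehicle and GsMTx-4 to mechanosensitive channels, which can overestimate their role. This concentration also takes about 40% off calcium responses through P2X1, a receptor that contributes to thrombus growth in blood.

Our primary contrast will therefore hold P2X1 fully blocked. Every donation will supply solvent-matched runs with vehicle (C), GsMTx-4 (G), 1 µM NF449 (N) and the combination (NG). The primary outcome, computed per donor, will be 100 × (1 − NG/N). A secondary outcome, 100 × (N − NG)/C, will express the same reduction against untreated volume.

Beforehand, NF449 must abolish the Fura-2 response to 10 µM α,β-methylene ATP in washed platelets supplied with external calcium and 0.32 U/mL apyrase. GsMTx-4 will be assayed likewise.

NF449 alone should lower volume by roughly a third, although evidence for that figure is limited, so we will check N against C. Finding no reduction will prompt checks for receptor desensitisation or inactive antagonist. Results will be labelled P2X1-independent and GsMTx-4-sensitive.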